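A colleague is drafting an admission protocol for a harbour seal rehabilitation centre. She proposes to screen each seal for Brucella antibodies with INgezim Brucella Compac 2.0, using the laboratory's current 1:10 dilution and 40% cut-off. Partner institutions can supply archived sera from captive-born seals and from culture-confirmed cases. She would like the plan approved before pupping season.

The dilution needs checking first. In zoo dolphins regarded as brucellosis-free, this kit calls about one in fifteen positive at 1:10 and one in four at 1:5. Moving to 1:20 removes those calls and retains culture-positive striped dolphins, while 1:40 can drop a true case. Seals may behave differently, so their own sera should decide.

Request about 40 negatives from seals with no wild contact, no compatible illness and earlier negative serology, plus several culture-positive sera. Run everything in duplicate at 1:10 and 1:20. From the optical densities at 450 nm, calculate inhibition as 100 × [1 − (sample OD / negative control OD)] and apply the 40% threshold.

Keep 1:10 if it sorts both groups correctly. Switch to 1:20 if that removes false positives without losing true ones. Should neither succeed, try both groups in duplicate at 1:5, 1:10, 1:20 and 1:40, choose the dilution finding the most confirmed cases with no false positives, and examine persistently reactive negatives by another method.

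Hold approval until this panel has been run.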